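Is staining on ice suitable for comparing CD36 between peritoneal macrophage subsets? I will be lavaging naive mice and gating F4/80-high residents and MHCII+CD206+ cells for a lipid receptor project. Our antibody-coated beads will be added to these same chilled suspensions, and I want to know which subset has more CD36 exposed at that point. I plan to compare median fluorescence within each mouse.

The usual approach is to stain cold and compare brightness, and it fails when brightness is read as fatty acid uptake. In naive peritoneum, MHCII+CD206+ cells stain less for CD36 than residents but take up more BODIPY C16, so ranking their uptake takes a direct assay. In other settings, you would check CD36 against that assay first.

You, however, are asking how much CD36 is exposed on the chilled cells, which is exactly what cold staining measures. Keep them on ice, subtract each subset's background, and compare the medians as planned.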